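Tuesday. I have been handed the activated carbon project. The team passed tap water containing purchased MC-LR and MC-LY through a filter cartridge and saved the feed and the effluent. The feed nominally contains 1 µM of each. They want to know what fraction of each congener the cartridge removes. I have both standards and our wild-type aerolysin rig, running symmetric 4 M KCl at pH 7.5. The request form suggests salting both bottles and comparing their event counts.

I can't run that feed at full strength. Aerolysin is very good at catching these molecules and hangs on to them, sometimes for hundreds of milliseconds. With so much present, I would expect two-level blockades, many of which won't clear. The feed could even give fewer events than the effluent, making a good cartridge look useless.

My targets are about 50 nM or less for MC-LR and no more than 25 nM for MC-LY. MC-LY therefore demands at least a fortyfold dilution. Since both share the pore, I'll start at a hundredfold, giving 10 nM each in cis. The evidence for those ceilings is thin, so I'll check that another twofold dilution roughly halves the rate.

MC-LY would sit in the pore too long at 100 mV, so everything gets recorded at 160 mV.

Separate standards come first, with calibrations running downward from those ceilings. I want over 500 events per congener, from three pores or more, keeping dwells as long as 10 seconds. Blockade is 100 × (open − blocked)/open, using the two currents, and should land around 40–60%. I'll fit it with Gaussians and the dwells with exponentials, but trust blockade for identity because dwells overlap.

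Both samples need 0.2 µm filtration and solid KCl to 4 M, with dilutions made in recording buffer. I won't concentrate the effluent. It may actually need diluting if the carbon performs poorly.

What if I see hardly anything? I must open the raw trace before changing the dose. Steps or a current stuck low mean I dilute and check the voltage. Tidy, isolated dips mean I wait, even if they are seconds apart.

Exponential fits to the gaps between events will give frequencies, which I'll read against blanks and matching calibrations. Afterward I'll spike each congener in turn, since mixtures can shift peaks. Removal is then 1 − effluent/feed, using dilution-corrected concentrations. This matrix is unvalidated, so I'll send a split for LC–MS/MS.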